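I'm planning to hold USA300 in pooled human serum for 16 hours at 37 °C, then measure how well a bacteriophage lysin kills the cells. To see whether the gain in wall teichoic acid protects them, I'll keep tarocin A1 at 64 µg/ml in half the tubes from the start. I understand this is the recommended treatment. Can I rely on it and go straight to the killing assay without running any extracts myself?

Keep that treatment, and expect it to prevent the rise completely, but do run the extracts. Unchanged killing would look the same whether the extra wall teichoic acid (WTA) was irrelevant, your block had failed, or your serum had produced no rise. A plausible drug can fall short here: targocil at 128 µg/ml leaves D-alanylated WTA elevated.

Save cells from the starting broth culture, then from untreated and tarocin-treated serum at 16 hours. If you can, add a separate culture with tunicamycin at 128 µg/ml, which also prevents the rise. Take viable counts and extract WTA from equal cell numbers. Examine it on a 20% native polyacrylamide gel stained with 1 mg/ml alcian blue, and assay D-alanine enzymatically in those extracts.

Serum alone should give about twice the broth value. If it does, calculate (tarocin − broth)/(serum − broth). Expect a broth-strength band in the treated lane, since you are testing only the added polymer.

If the ratio is near zero and counts have not fallen, interpret your lysin results. If it is high, get a block that passes before drawing a conclusion.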